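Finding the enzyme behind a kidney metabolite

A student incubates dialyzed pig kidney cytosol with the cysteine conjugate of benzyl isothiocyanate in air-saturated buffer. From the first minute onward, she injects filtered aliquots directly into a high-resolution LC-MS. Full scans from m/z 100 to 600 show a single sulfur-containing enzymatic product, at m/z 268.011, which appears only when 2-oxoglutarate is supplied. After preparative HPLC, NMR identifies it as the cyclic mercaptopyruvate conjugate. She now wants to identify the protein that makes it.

Fractionate the cytosol for aminotransferase activity, using keto acid-dependent product formation as the assay. The ordinary interpretation, transamination followed by ring closure, fits these observations.

That interpretation is unsafe when the cyclic compound is known only from purified material. A 4-amino analogue, which retains the cysteine nitrogen and suggests amino group oxidation, can turn into it during cleanup. This behavior is known from sulforaphane metabolites in one beetle species. Here, however, the earliest untreated aliquots were scanned across m/z 267.027, where the analogue would appear, and contained only the hydroxy product. Turnover also required a keto acid even though oxygen was available. The student can therefore proceed without nitrogen tracing or an oxidase screen.

1. Establish an assay that is linear with time and protein concentration. Include pyridoxal phosphate and 2-oxoglutarate, and prepare the substrate freshly because isothiocyanate conjugates can dissociate in solution.

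2. Run boiled-extract, substrate-free, and acceptor-free controls. Measure glutamate as well as the cyclic product, expecting roughly equal molar amounts after blank subtraction.

3. Test inhibition by aminooxyacetate. Sensitivity supports a pyridoxal phosphate enzyme, although it does not identify which one.

4. Separate the proteins by ion exchange and then size exclusion. Assay each fraction, and calculate specific activity as product formed per minute per milligram of protein.

5. Identify proteins in active and neighboring fractions by peptide mass spectrometry. Rank aminotransferases by how closely their abundance follows activity.

6. Express the leading candidates, and assay them beside an empty-vector preparation. Confirm that the product has the same retention time and fragments as the isolated compound, and that the acceptor is still required.

Draw the pathway as transamination to the open-chain keto acid followed by cyclization. The conclusion applies to this cytosolic preparation, and the enzyme's contribution in the living animal needs separate evidence.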